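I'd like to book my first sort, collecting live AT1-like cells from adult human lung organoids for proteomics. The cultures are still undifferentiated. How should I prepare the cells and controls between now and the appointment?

Book for about three to four weeks from now, so you can test the differentiation and staining first, and ask for a short analyser session beforehand.

1. Differentiate a pilot batch for seven days with a LATS inhibitor (try 10 µM TRULI) in complete expansion medium. Keep CHIR99021 and growth factors, since withdrawal can make organoids hard to dissociate alive. Expect AT2 cells alongside mostly transitional AT1-like cells. An alternative is 10% human serum for 7 to 14 days. Confirm AGER gain, and keep matched undifferentiated cultures.
2. Release organoids from the gel cold, then digest in TrypLE or Accutase at 37 °C for up to 30 minutes, pipetting gently and checking every four minutes until mostly single cells.
3. Titrate surface AGER or HTI-56 alongside HTII-280, checking that the epitopes survive digestion. Stain for 30 minutes on ice. Yield is uncertain, so count live AGER-positive singlets per dome before scaling up.
4. Bring unstained cells, single stains, fluorescence-minus-one controls and undifferentiated cells as your biological negative. Use DAPI to exclude dead cells.
5. Filter at 40 µm and bring 1 to 5 million cells per mL in cold PBS with 1% BSA, 25 mM HEPES and Y-27632 at 10 µM.
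6. Request a 100 or 130 µm nozzle at low pressure, and clear unfixed human cells with biosafety.

Ask the proteomics team for their minimum input, often 10,000 to 100,000 cells, and allow for losing half. Collect into protein-free PBS in low-bind tubes, wash and snap-freeze, since BSA and serum swamp the spectra. If pilot viability is poor, try magnetic enrichment.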